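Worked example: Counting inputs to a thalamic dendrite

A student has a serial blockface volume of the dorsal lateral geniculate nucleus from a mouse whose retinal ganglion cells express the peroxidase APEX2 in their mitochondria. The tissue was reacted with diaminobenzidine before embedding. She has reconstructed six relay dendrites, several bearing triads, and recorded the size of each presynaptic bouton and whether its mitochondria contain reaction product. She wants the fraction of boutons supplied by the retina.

The right procedure depends on what identifies a bouton as retinal. In unlabeled tissue, workers rely on pale mitochondria and large size, features that interneuron dendritic terminals (F2 boutons) can share. Candidates there need checking for incoming synapses or an interneuron parent. Evidence on the overlap is modest and varies among laboratories, so anyone using unlabeled material should test it by scoring known interneuron terminals blind.

This student's ganglion cells carry a marker. Geniculate interneurons do not express it, so their terminals lack reaction product regardless of their size or their place in a triad. She can count directly, without the additional screening.

She follows each bouton through its sections and scores it as retinal if its mitochondria are labeled, consulting the parent axon when the bouton has none. With L labeled boutons among N in total, the retinal fraction is L/N. She includes boutons of all sizes and tabulates the result by branch order and dendrite type. As with any marker, her report should state how completely it covers the ganglion cell population.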